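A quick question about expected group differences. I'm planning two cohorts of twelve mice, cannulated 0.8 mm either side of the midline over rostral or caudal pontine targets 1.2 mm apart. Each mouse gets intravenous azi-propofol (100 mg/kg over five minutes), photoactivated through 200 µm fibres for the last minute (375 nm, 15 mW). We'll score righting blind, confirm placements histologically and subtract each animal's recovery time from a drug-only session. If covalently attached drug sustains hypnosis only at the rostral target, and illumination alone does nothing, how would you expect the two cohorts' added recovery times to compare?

I'd expect clearly positive added recovery times in the rostral cohort and values near zero in the caudal one. Could the caudal fibres attach drug at the rostral target too? That would take a substantial light dose 1.2 mm away, and 375 nm light is strongly scattered and absorbed in brain, fading over roughly a few hundred micrometres. The other target also sits off to the side of the beam, so it should receive only around a percent or less of the intensity near the tip. Attachment should therefore stay local. Free drug clears similarly in both cohorts, and your subtraction accounts for that, leaving the prolongation specific to the rostral group.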